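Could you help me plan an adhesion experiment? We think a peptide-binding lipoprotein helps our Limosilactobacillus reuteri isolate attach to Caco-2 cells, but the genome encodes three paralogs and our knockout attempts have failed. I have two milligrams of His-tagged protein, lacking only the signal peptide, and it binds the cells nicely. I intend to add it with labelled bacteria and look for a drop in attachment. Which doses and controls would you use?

Before choosing doses, find out whether your protein binds L. reuteri itself. If it does, it can form a bridge between bacterium and cell, and adhesion may climb tenfold even though you have a real adhesin. A higher dose can make that worse.

Run anti-His flow cytometry on intact bacteria and on Caco-2 cells separately, each with an antibody-only tube. If the bacteria are negative, use your present stock. If both are positive, model the structure and express the substrate-binding domain without the N-terminal region. Adjust its ends until Caco-2 binding remains and bacterial binding disappears. Everything else depends on that check.

Next, put the domain, your original protein and an unrelated protein on the same plate. Add each with the bacteria for an hour at 0.1–10 µg/ml, extending the range if the domain has not saturated the cells. Normalise bacteria per cell to the unrelated protein.

A fall with the domain and a rise with the original support bridging and a role in attachment. Your paralogs may use the same sites, so keep that qualification in your conclusion.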